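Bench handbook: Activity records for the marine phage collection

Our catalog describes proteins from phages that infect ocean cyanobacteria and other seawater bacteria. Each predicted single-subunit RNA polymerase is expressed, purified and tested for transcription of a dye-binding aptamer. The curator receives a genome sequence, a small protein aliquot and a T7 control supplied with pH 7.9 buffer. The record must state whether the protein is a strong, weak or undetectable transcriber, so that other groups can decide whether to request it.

Assign no label until the protein has been tested at pH 6.5. Some T7-like enzymes have a narrow activity peak there and lose half to over four-fifths of their output in the control's buffer. This pattern rests on little evidence and may be uncommon in marine phages, but checking takes only a few wells.

1. **Build a consensus promoter.** Align motifs ahead of several genes from the same phage, because a fixed window before the capsid gene can leave the promoter incomplete.

2. **Give pH first claim on the aliquot.** Assay the protein and T7 at 6.5 and 7.5, then at 6.0 and 8.0 if material permits. Stopping at 7.0 is inadequate because most of the rise can occur in the next half unit down. Start at 37 °C, but prioritize a cooler pair for cold-water isolates.

3. **Prepare suitable buffers.** Start with 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0, as Tris gives little control below neutrality. Take the pH of the complete mix at its incubation temperature, since NTPs, magnesium and warming can shift it. Overlap two buffers at one pH to reveal chemical effects.

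4. **Equalize the readout.** Dilute samples and blanks into the same neutral dye solution, because the aptamer itself responds to acidity.

5. **Follow up faint activity.** Survey pH 6 to 9 in increments of 0.5, since coarser spacing can skip a peak. Continue past an endpoint if it scores highest, and then tune promoter, temperature and magnesium.

6. **Compare best with best.** Divide the protein's top background-corrected signal by T7's, so that each is judged under favorable conditions.

7. **Verify the transcript.** Multiply purified RNA mass by the full-length share on a denaturing gel, because fluorescence does not establish integrity. Enter transcript length, buffer, pH and temperature beside the label so that requesters can reproduce it.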